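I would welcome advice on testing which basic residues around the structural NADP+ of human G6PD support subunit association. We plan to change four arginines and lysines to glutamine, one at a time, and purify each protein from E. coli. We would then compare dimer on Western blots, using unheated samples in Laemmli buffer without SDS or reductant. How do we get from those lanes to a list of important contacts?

Don't dismiss a contact because its mutant keeps a strong dimer. Wild type runs largely as monomer here, whereas some severe, low-activity variants retain a slow dimer. Experience differs between labs, so first blot and assay wild type and a known Class I variant in three repeats, scoring every band separately. If that variant consistently gains slow dimer at the monomer's expense, suspect any mutant that does likewise. If not, disregard the gel. Assay all four regardless, and shortlist the contacts whose mutants lose tetramer on gel filtration.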